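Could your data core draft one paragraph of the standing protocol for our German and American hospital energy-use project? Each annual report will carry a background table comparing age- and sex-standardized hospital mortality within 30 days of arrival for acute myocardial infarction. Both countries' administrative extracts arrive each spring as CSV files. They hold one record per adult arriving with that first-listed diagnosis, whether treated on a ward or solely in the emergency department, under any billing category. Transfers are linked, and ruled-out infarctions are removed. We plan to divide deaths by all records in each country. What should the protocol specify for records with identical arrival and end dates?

Identical dates can describe quite different patients: someone who died within hours, someone sent to another hospital, someone whose suspected infarction was disproved, or someone who went home. We need to ask whether any of these enters one country's count while escaping the other's, because that would be the reason for a special rule.

The most serious possibility is a different boundary around admission. A patient who dies in an American emergency department, or stays under observation, may never become an inpatient, while a similar German patient may be formally admitted. That would distort a comparison of inpatient files. Our extracts, though, cover arrivals under every billing category, including those treated solely in the emergency department, so that patient appears on both sides.

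Transfers could also inflate the denominator if a brief first stop counted as a survivor and the receiving hospital supplied a second record. Linkage has already dealt with that. Likewise, quick discharges after a negative workup would dilute mortality, but ruled-out infarctions have been removed. What remains should be mostly early deaths and a few real infarctions in people who left alive, and both belong in our population. Deaths cluster in the first hours, so dropping these records would understate mortality, possibly by different amounts in each country.

Nor does a stay of zero days upset the arithmetic, since we divide by records and never by patient-days. An overnight-stay requirement would only make inclusion depend on whether someone survived past midnight, which adds nothing to this background table.

We can confidently keep the planned calculation and write: "Records with identical arrival and end dates are retained in both countries and treated like all other records. Each counts once in the denominator and, if it ends in death, once in the numerator as a death on day zero. No minimum length of stay applies."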